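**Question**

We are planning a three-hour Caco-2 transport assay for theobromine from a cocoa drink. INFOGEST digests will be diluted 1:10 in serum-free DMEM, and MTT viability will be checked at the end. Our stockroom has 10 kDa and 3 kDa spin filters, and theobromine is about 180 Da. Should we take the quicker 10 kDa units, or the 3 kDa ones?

**Best answer**

People usually fear that the tighter membrane will sieve out their analyte, but at 180 Da yours is far below either cutoff.

More important is that you will bathe a living structure in an aggressive mixture for hours, while counting on it to work normally. Harm accumulates with strength and time, and its consequences get assigned to whatever was being studied. Mouse hypothalamic neurons deprived of an inhibitory receptor subunit in adulthood can die, probably from overexcitation, and the resulting lesion gets read as a signalling effect.

Your equivalent of that lesion is a leaky monolayer. Theobromine slipping between cells would be scored as absorption, and you would overrate the drink's delivery. These cells needn't die for that to happen.

Take the 3 kDa units. The 10 kDa ones hold back intact enzymes, yet their filtrate can sharply cut electrical resistance (TEER) at 1:10 with MTT looking fine. Spin clarified digest at 4,000 × g for 60 minutes at 4°C, and stay at 1:10, which generally preserves the barrier. Only some foods permit 1:5.

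Labs don't all agree on this, and polyphenol-rich cocoa needs its own validation. Pilot it beside digested water for three hours, and dilute further if TEER, normalized to starting values and medium-only wells, or viability falls below 80%.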